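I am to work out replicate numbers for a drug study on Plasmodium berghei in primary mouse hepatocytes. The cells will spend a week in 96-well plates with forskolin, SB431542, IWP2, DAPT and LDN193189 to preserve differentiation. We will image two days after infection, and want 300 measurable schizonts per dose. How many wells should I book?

My arithmetic needs a yield, and that yield depends on a blend optimised for a different outcome. Success on one measure guarantees little about another, especially when several active ingredients can interact.

Here the blend was chosen for the host, while I count parasites. With P. falciparum in human hepatocytes, it gives no gain over B27 medium and probably fewer, smaller schizonts, for unknown reasons. In mouse cells that is only a suspicion, but if it holds, I could book too few wells.

I should select additives individually by parasite readouts, since neither differentiation nor good ingredients vouch for a mixture. Three of these five help falciparum when given alone. My pilot will compare serum-free Williams' E plus B27, the cocktail, and separate additions of 0.5 µM IWP2, 10 µM SB431542 and 5 µM DAPT, with matched cells and sporozoites. I will retain the cocktail only if it beats both the base and the best single additive, then calculate wells from the winner's counts.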